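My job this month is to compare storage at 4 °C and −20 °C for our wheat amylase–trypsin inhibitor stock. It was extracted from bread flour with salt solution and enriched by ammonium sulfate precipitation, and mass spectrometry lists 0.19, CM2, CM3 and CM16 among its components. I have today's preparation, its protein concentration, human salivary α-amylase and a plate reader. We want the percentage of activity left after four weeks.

I need an enzyme that the fresh stock inhibits. That would take some thought with a single recombinant subunit, since CM3 from human cells, and 0.19, CM1 and CM3 from Pichia, can lack both namesake activities. For human-cell CM3, I would start with α-glucosidase. But our stock came from flour and contains native inhibitors, including 0.19, which inhibits salivary amylase. The ordinary amylase assay is the right choice.

1. I'll dialyze the stock into 20 mM phosphate, pH 6.9, with 6.7 mM sodium chloride, and remeasure the protein. This removes ammonium sulfate and small sugars.
2. I'll find an amylase dilution at which product accumulates linearly for at least ten minutes.
3. I'll preincubate 50 µL of enzyme with 50 µL of each inhibitor dilution for 30 minutes at 37 °C. Matched buffer will give the uninhibited rate, and acarbose will be my positive control.
4. I'll add 100 µL of 1% soluble starch, incubate for ten minutes, and stop with 200 µL of dinitrosalicylic acid reagent. After boiling the tubes for five minutes, I'll cool them, dilute them equally and read at 540 nm.
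5. I'll subtract a blank without added enzyme at each dose, since flour extracts can carry amylases of their own. Inhibition is then 1 − (corrected sample signal / corrected buffer signal).
6. I'll fit today's IC50 from triplicate curves, then put aliquots at both temperatures.
7. In four weeks I'll repeat the curves with the same enzyme activity and timing, and report 100 × IC50(fresh) / IC50(stored).

A doubled IC50 would mean that half the potency remains. Provided that the controls hold steady, I can read weaker amylase inhibition as a real loss during storage.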